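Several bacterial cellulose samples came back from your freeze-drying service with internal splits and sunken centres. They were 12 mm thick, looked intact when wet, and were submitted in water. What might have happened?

My best bet is that the centres still held ice when the samples warmed or were unloaded, then melted and collapsed. At 12 mm, drying can take several days. The splits could also come from the outside freezing before the core expanded, or from weak growth layers separating. Water is a suitable liquid to submit them in.

Cut one across. A dense, papery centre suggests melting, cracks through otherwise airy material suggest freezing stress, and smooth splits parallel to the surface suggest growth layers.

Please send us photographs so we can check them against the run record. Collapse rarely reverses, so we would trial a spare, frozen without excess water and given longer, colder primary drying. If possible, include a piece 3 to 5 mm thick, which dries more reliably.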